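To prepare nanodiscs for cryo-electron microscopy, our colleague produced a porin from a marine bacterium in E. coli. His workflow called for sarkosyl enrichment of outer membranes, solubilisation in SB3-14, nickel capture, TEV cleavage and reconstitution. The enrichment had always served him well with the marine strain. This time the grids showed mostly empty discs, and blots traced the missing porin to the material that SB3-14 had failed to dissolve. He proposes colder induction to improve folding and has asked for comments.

Adjusting expression is the customary answer to an insoluble protein, but it assumes that the trouble arose inside the cell. Here it may have arisen during enrichment. After sarkosyl exposure, a porin in E. coli membranes can resist a detergent that would have dissolved it beforehand, whatever happens in its natural host.

He should leave induction alone for now and split a fresh total membrane preparation. Only one half gets sarkosyl. Portions of each half then receive 1% SB3-14 or 5% Elugent overnight at 4 °C, followed by an hour at 100,000 × g. A blot with equivalent loadings of every fraction, sarkosyl wash included, will show which route releases the porin.

His cleavage step also needs a trial, since SB3-14 can disable TEV, whereas Elugent is more likely to permit digestion.

If skipping enrichment helps, chromatography can remove the inner membrane proteins. He can then check folding by gel filtration and unheated versus boiled gel mobility before assembling discs. How widely this problem occurs is unknown, so his own blot should decide the route.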